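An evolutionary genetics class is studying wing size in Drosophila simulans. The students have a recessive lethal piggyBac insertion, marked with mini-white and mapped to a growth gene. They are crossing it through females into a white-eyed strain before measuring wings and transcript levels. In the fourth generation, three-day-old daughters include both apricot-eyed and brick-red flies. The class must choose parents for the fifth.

Question 1. Most people would breed the brick-red flies and confirm lethality later. Why might that fail?

Answer. The shades may represent separate insertions, and the mapped one could be apricot, formerly masked by the darker. Each could be homozygous lethal. Pooling the colours would merely give a mixed line.

Question 2. How should the parents be chosen?

Answer. Establish lines from both shades, then genotype the founders with one primer in piggyBac and one in the growth gene. Run internal-transposon and genomic controls, and include both starting strains. Propagate junction-positive lines until carriers yield one pigmented shade, then confirm by PCR, since early carriers may have both insertions. Evidence for this problem is narrow and comes from melanogaster, so the class cannot assume apricot is correct.

Question 3. Could transcript levels identify the right line instead?

Answer. They cannot do so reliably. Genuine heterozygotes may fall only about a quarter below wild-type siblings, and a line lacking the allele may rise above them. A difference from controls therefore does not establish identity.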